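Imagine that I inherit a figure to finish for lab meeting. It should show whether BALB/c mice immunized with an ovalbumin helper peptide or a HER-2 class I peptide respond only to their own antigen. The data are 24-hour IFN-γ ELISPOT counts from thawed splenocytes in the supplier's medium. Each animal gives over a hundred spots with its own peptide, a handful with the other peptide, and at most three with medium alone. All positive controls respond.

I need to show three things for each animal: its response to its own peptide, its response to the other one, and its baseline.

The baseline decides how simple this will be. I remember that a supplier's medium can fill the unstimulated wells of one immunization group while leaving another clear. With that pattern, I would want the same cells tested side by side in serum-free RPMI before saying what the spots meant. But three spots is the ceiling here, and that covers every helper-peptide mouse as well as every HER-2 mouse. No affected animal is hiding inside a group average. These data are usable as they stand, and I have no reason to thaw more cells.

I will draw one panel per immunization, plot the three conditions, and connect the points belonging to each mouse. The accompanying table will give baseline counts and the usual background-subtracted responses. My caption will say that each group recalls its own peptide, with little response to the other.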